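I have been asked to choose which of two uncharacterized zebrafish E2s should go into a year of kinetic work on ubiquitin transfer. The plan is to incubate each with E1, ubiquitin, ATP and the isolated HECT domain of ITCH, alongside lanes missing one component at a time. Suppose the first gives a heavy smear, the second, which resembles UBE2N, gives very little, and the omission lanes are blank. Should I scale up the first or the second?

Leaving out an E2 takes away its chemistry, its binding surface and its contaminants all at once, so my blank lanes wouldn't identify a carrier. On slim evidence, truncated human HUWE1 can make a smear with a noncatalytic Leishmania variant. For ITCH, that is a risk I should test.

I'll first incubate each candidate at 2.5 µM with 300 nM E1, 20 µM ubiquitin and 5 mM ATP for up to ten minutes at room temperature, without ligase or partner. I need a shifted band that reduction removes, and I'll try another E1 if none forms.

Then I'll repeat the ligase assay beside equal amounts of folded, separately purified catalytic Cys-to-Ala mutants, keeping the no-E2 lane, and cross-check with a compatible RING ligase. The UBE2N-like candidate gets reactions with and without its variant partner, and I'll look for monoubiquitination and free chains before dismissing it.

Smear strength won't decide this. I'll scale up a candidate only if it charges and its mutant makes no product, and hold back any whose mutant still smears.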